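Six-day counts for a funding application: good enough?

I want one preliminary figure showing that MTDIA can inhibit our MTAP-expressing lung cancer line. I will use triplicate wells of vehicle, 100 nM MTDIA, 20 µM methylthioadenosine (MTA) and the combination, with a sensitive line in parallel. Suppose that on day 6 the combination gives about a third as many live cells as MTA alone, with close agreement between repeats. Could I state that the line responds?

Best answer: Yes, that result supports the statement.

Duration becomes a problem with this drug when someone sees no effect and concludes that the cells are resistant. Prostate cancer lines in medium with added MTA show little response at four to six days, but are inhibited by nanomolar MTDIA by day 12. A control line that reacts quickly gives false reassurance in that situation, which is why excluding a line calls for 12 days with 20 µM MTA.

In your scenario, the combination is already well below MTA alone. There is no hidden response left to wait for before answering your yes-or-no question. It makes no difference whether the lag in prostate cells comes from extra MTAP, slow division or stored polyamines, since none of those would turn an observed response into a false one. Your MTA-only group also accounts for any effect of the supplement itself.

Finish on day 6, plot the four groups, and write that 100 nM MTDIA inhibits the line after six days in 20 µM MTA.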